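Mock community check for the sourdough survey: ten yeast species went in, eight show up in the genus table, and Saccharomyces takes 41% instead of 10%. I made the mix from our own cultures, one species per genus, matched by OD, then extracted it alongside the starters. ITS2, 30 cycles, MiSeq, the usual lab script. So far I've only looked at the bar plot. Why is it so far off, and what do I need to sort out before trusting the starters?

My bet is unequal input: matching OD doesn't match rDNA copies, and yeasts differ in how easily they lyse. The missing two may just be mislabelled.

1. Compare the mock's ASVs with reference sequences for all ten, including unassigned ASVs. Renamed genera, especially former Candida, can hide, and relatives may be lumped into Saccharomyces.

2. If they are absent, search the raw reads. Fixed truncation or length filters can remove short or long ITS2 variants. Read quality can also collapse partway in some taxa, such as Meyerozyma, so if yours vanish at filtering or merging, trim the bad tails before filtering (Trimmomatic in paired mode, SLIDINGWINDOW:5:20). If absent from the raw reads too, check primer mismatches and Sanger sequence the cultures.

3. Next run, add an equimolar mix of each culture's ITS amplicon to separate input bias from PCR and sequencing bias, and try 25 cycles.

Explain the missing two before trusting absences. Then compare taxa across starters, without treating read percentages as cell proportions.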